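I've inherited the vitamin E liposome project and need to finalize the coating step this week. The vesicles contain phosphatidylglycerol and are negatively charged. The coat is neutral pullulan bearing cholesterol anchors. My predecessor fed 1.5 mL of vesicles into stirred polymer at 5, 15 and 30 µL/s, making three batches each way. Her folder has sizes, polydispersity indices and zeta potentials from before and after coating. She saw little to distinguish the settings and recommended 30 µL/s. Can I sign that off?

All three feeds are fairly slow, so I should think about whether their agreement could hide anything. It could if I were putting a positive polymer such as chitosan on these negative vesicles. The first ones into the beaker would turn positive and could stick to the negative ones still arriving. Every slow feed might then be equally clumped, and I'd want to try one fast shot before dismissing rate.

But this pullulan is neutral and attaches through its cholesterol anchors. It may screen the surface and bring the measured zeta potential closer to zero, but it won't make anything positive. Early and late vesicles have no opposite charges to pull them together. I therefore have no reason to extend the rate series, and an ordinary review will do.

First, I'll confirm that the replicates were separate preparations and that concentrations, stirring and temperature were the same throughout.

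Second, I'll work out each batch's change in diameter and polydispersity from its own uncoated stock. I'm looking for modest growth and a distribution that stays narrow.

Third, I'll plot those changes by feed rate, showing every batch. If the gaps between settings are comparable to normal batch scatter and too small to matter for our specification, I'll accept her interpretation.

Fourth, I'll look over the zeta readings. A less negative value would be consistent with a coat, though I won't use it to pick a winner.

Fifth, I'll send a sample from the preferred setting for electron microscopy, as I would for any final formulation, since light scattering can leave some clusters unresolved.

If those checks are satisfactory, I'll approve 30 µL/s. Dividing 1,500 µL by that rate gives a convenient 50-second addition. The procedure will state the volume, the stirring conditions and the range of rates that the conclusion covers.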